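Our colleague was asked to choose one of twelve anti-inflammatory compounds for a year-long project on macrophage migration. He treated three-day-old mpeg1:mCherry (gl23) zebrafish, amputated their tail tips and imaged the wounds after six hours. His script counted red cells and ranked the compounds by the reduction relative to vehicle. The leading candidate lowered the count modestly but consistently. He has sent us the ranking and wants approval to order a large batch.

The order should wait, because this ranking could favor a compound that has no effect on macrophages. A subset of neutrophils is red in gl23 fish, and six hours is about when neutrophil recruitment peaks. With mpx:GFP (i114) also present, expect something like a seventh of all labeled wound cells to show both colors. That can be about a quarter of the red cells, so blocking neutrophils alone could produce a modest, repeatable fall. Better segmentation would still count the wrong cells.

His existing images cannot settle this. He should retest the plausible candidates as follows.

1. Breed gl23 to i114 and use offspring that carry both reporters.
2. Image the entire tail thickness in red and green, using siblings with one transgene to choose thresholds and test for bleed-through.
3. Count from the end of the caudal vascular loop to the amputation edge in every animal.
4. Sort cells, slice by slice, into red-only (R), green-only (G) and double-positive (D). Accept D only when both signals fill the same cell. Split overlapping neighbors, and leave red cells with green specks in R.
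5. Rank the compounds by their effect on R per larva. Show G + D alongside it as the neutrophil response.
6. Give D/(R + G + D) for vehicle and each compound, together with D/R, the relative overcount.

A candidate that lowers G and D while sparing R is a poor choice for this project. Before buying one that lowers R, he should confirm the effect in a csf1r line with pigment cells excluded. A brief timelapse should also show that D cells are quicker, rounder and more direct than R cells.

Subtracting a standard percentage would leave the faulty ranking unchanged. The expected overlap is also only thinly documented, and is much smaller with the reporter colors reversed, so he needs his own measurement.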